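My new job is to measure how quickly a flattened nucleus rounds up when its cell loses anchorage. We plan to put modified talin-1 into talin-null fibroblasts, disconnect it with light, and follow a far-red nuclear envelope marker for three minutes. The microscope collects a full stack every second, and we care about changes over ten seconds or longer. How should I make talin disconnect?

Acquisition speed is the obvious worry, but one stack a second is ample for those changes. What bothers me is that any relaxation measurement needs the restraint removed promptly. With a sluggish release I'd be timing the release, and with none I'd think the object had set in its shape.

Talin anchors my restraint, so a poor switch would make the nucleus seem too viscous or permanently flattened. My instinct is to use a covalent photocleavable insert and let the cell tug it apart. But PhoCl and PhoCl2c don't deliver collapse in talin, even with sustained 405 nm light around 1,000 mW/cm². That is unexplained, and I have no reason to expect better.

Would a noncovalent joint hold beforehand? AsLOV2-Zdk2 does, averaging about 170 seconds at 11 pN and 75 seconds at 16 pN in the dark. It also opens at roughly 300-fold lower intensity. I'll place it after residue 447, with mCherry on the head chain and YPet on the rod chain. I want reliable disruption, so I'll take the slowly rebinding V416L.

First I'll check that both chains together restore spreading, viewing them at 514 and 561 nm and avoiding 488 nm. Then I'll apply repeated 458 nm pulses, starting at 3 mW/cm² with four scan iterations. Collapse itself takes tens of seconds, so I'll record head–rod separation and cell area too, and time the nucleus against those.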